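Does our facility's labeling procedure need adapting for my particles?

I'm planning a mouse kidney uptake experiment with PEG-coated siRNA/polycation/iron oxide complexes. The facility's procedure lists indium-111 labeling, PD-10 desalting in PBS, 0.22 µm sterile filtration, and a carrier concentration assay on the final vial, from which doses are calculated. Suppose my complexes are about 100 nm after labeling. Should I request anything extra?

The 0.22 µm filtration matters most, and your facility already has it in the right place, after the column.

Trouble arises when people inject the desalted pool directly, trusting a size taken earlier. Complexes of this kind come out of PD-10 desalting in PBS with a micron-scale population beside the main one. That is known for one PEG-coated iron oxide formulation with nonradioactive indium standing in for indium-111. The sterile filter takes those large particles out, while the small ones pass, with recovery across it of around 80%. Your complexes are comfortably below the pore size.

The other mistake is to dose from the stock concentration. Your facility assays the final vial, so dilution and carrier losses on both the column and the filter are already counted. Don't apply an 80% correction to that result, or you will count the filter loss twice.

Use the usual volume, which is dose per kilogram times mouse mass divided by vial concentration, with the routine checks on volume and activity. Follow the procedure unchanged.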